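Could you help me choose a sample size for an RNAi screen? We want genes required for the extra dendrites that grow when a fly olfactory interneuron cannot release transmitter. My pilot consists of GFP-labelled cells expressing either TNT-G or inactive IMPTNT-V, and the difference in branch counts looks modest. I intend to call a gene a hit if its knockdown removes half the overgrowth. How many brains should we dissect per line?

Your sample size depends on how much overgrowth there is, and the pilot may understate it. IMPTNT-V can alter branching a little, possibly through leftover toxin activity. The evidence is limited to one cell type, so find out what it does in yours before fixing the hit threshold.

1. Repeat the pilot with an added group carrying just the driver and GFP. Raise all three genotypes together in a matched background.

2. Trace one cell per brain, blind to genotype, and check that labelling is comparably bright. Keep terminal counts out of the dendritic totals, since opposing changes could cancel.

3. Call the means R for GFP alone, I for IMPTNT-V and T for TNT-G. Calculate confidence intervals for T − R, the full overgrowth, I − R, the control's shift, and T − I, the quantity your pilot measured.

4. Accept IMPTNT-V as neutral only if the interval for I − R rules out shifts that would change your hit calls. Define half rescue as a reduction of d = (T − R)/2.

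5. For 80% power at a two-sided 5% level, start with n ≈ 16s²/d² brains per group, where s is the standard deviation between brains. Roughly double this if you will subtract each knockdown's effect without toxin, and allow more for multiple testing.

6. Before describing hits as responses to lost activity, see whether Kir2.1 gives similar overgrowth. The toxin could also affect growth through vesicle trafficking.

The first step matters most. If the control moves a quarter as far as the active toxin, your present design captures only three quarters of the overgrowth. Because d is squared, you would budget for nearly twice the necessary dissections, while accepting knockdowns that remove well under half of the real excess.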